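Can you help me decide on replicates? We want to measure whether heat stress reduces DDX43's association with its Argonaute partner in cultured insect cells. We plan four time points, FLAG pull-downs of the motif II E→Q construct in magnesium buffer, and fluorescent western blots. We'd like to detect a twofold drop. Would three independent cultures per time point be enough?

The number depends on how far your starting signal sits above background, and you are getting that signal from a disabled enzyme standing in for the working one. Disabling catalysis can also alter binding. Replication reduces scatter, but leaves such a bias untouched.

In DDX43, E→Q lowers Argonaute recovery, despite clamping RNA in the presence of ATP and despite trapping complexes in Vasa. Your unstressed sample would start nearer the detection floor, so a real decline could look like no response. Any change you did see would describe the mutant.

Settle the capture conditions before counting cultures. Switch to full-length wild type and replace the magnesium with 1 mM EDTA, adding no ATP, from lysis through all three washes. The aim is to hold complexes that formed normally in the cell. In a small pilot, compare this with 5 mM magnesium acetate alone and with added ATP or AMP-PNP, since nucleotide can either support or disrupt a helicase's interactions.

Pick the buffer giving the best bait-normalised Argonaute signal over the negative control. Then repeat that condition on three independent unstressed cultures, and use their spread for a first estimate of the replicates needed to see a twofold drop.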